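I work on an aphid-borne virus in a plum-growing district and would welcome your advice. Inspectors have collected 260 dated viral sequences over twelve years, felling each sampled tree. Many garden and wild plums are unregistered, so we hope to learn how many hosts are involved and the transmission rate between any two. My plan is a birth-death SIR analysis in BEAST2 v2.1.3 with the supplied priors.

Use that run for removal and sampling, but get a second estimate of host number N and transmission rate β. Those priors can leave you with roughly five times the true N and a tenth of the true β, despite good convergence.

Approximate Bayesian computation with a tree-shape kernel tends to recover this pair better, although it is weaker on removal and sampling.

1. Build a rooted, time-scaled maximum-likelihood phylogeny.
2. For each proposed parameter set, simulate ten phylogenies and prune them to 260 tips.
3. Ladderize all phylogenies and rescale each to a mean branch length of one.
4. Compute the kernel, which scores shared branching patterns with similar branch lengths. Average the normalized scores against your phylogeny to get k.
5. Using uniform priors and symmetric proposals, accept with probability min(1, exp[2(k_new − k_old)/τ]). Lower τ from 0.02 toward 0.01 over 10,000 steps.

Support for this pattern is limited and inconsistent, so measure both methods' errors on simulated orchard alignments. Both also assume homogeneous mixing, which local aphid movement may violate.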